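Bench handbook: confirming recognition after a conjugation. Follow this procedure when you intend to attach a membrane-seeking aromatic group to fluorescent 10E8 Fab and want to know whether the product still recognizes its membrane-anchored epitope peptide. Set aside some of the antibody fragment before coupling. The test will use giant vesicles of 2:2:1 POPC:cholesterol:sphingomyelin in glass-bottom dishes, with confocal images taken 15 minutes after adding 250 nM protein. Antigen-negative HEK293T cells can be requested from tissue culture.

A bright vesicle alone cannot confirm recognition, because the coupled Fab binds this bare lipid mixture even when no epitope is there.

1. Begin with peptide-free vesicles, testing the product and the reserved Fab separately. Record membrane intensity divided by background. This exposes binding to lipid, and two readings near 1 mean that you can omit the coating below.

2. If the product binds, include the polymer-bearing lipid DSPE-PEG2000 at levels from 1 to 5 mol%, and select the lowest that returns it to background. Expect 3 mol% here. This is the key step, since it removes lipid binding while the conjugate's epitope binding stays visible.

3. Test coated vesicles with intact epitope, a nonbinding alanine mutant or no peptide, using one peptide per 250 lipids. The mutant shows whether just any anchored peptide would attract the protein.

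4. Run epitope-bearing POPC vesicles with 5 mol% PEG-lipid as the positive control. The reserved Fab binds these, whereas it misses its epitope on coated, cholesterol-rich membranes.

5. Image the antigen-negative cells in 250 nM of each protein, leaving the protein in the dish. Stronger staining by the product reveals off-target binding that the coat masks. Background staining shows that bare vesicles overstate binding to these cells at this dose.

New users ask, "What makes it stick, and would a different explanation change what I do?" The aromatic group drives the sticking, helped by small-headgroup lipids such as cholesterol. Less clear is why antigen-negative HEK293T cells show only background after washing at about a tenth of the dose. Their carbohydrate layer might protect the lipids, or dilution and washing might account for it. The procedure is the same either way, because step 5 tests cells under matched conditions. Record that result, and pass the product for recognition when only the intact epitope gives signal in step 3.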